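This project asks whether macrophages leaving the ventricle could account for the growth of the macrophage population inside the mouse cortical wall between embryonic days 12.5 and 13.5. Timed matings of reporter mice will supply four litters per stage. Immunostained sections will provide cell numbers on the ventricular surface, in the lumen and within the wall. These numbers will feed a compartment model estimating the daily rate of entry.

A model fitted to ordinary slide-mounted cryosections would start with too few surface cells and could wrongly reject the ventricle as a source. Cells inside the wall are held by tissue, whereas surface cells detach, disappear or settle on the glass, where they mimic a floating population. Unprotected free-floating slices lose cells unevenly, so no single scaling factor rescues the fit. Model inputs will therefore be obtained as follows.

1. We will stage embryos closely, fix brains in 4% paraformaldehyde, and embed them in agarose without opening the ventricles.
2. We will cut vibratome slices of approximately 500 µm, keeping transfers and rinses to a minimum.
3. **We will re-embed every slice by gently dropping agarose onto it.** The estimate depends chiefly on this step, because the first gel never reached the ventricular lining.
4. We will lay a coverslip on top, wait for the gel to set, and remove the coverslip.
5. We will stain the encased slices for CD206 and ZO-1. A pilot will refine fixation, gel and timing, beginning with 2–3% low-melting agarose near 37°C and incubations of one to three days.
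6. We will acquire confocal stacks away from the cut faces, plot signal against depth, and retain only uniformly labeled planes.
7. We will score attached cells per area, wall cells per volume, and unattached luminal cells separately.

Multiplying each density by the region's area or volume at that stage will give the model's totals. Entry rates will remain conditional on assumptions about division, death and other arrivals.

Evidence that this procedure preserves living densities is sparse and confined to day 13.5. At both ages, we will therefore image the reporter before and after staining and look for empty stretches, aggregates and cells on the glass. Where feasible, in vivo two-photon imaging will provide a reference for superficial regions.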